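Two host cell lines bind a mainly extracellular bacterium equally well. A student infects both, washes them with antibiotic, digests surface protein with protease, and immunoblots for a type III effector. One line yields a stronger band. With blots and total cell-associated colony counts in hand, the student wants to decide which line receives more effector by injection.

Question 1. How should the student count internal and external bacteria separately, which is the essential next step?

Answer. The student should infect slides exactly as for the blot, adding a sample before cells round. External bacteria are antibody-labeled first. After fixation and permeabilization, all bacteria receive a second color, so singly labeled ones are internal. About 150 cells per condition should be scored across independent experiments.

Question 2. Why are the existing controls insufficient?

Answer. Equal binding allows severalfold differences in uptake, and colony counts pool both locations. Protease cannot reach effector that internalized bacteria contain or release, so they could account for the whole difference between bands.

Question 3. How do the new counts determine the conclusion?

Answer. If the between-line band ratio resembles the ratio of internal bacteria, the student should report more cell-associated effector accompanying more uptake. That link is only correlative and leaves additional injection possible. It can be tested by seeing whether conditions that equalize uptake also equalize the bands. With negligible or comparable uptake, an injection difference is a fair interpretation.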